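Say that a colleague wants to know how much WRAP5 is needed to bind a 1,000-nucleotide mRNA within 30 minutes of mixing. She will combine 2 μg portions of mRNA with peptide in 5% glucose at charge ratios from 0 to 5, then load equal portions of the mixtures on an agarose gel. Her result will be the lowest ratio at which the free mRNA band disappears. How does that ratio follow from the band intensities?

These particles go into a gel and never meet a cell. Fresh WRAP5 particles are a problem when HeLa cells receive 2 μg per 2 mL well and suffer membrane damage, which is when a lower dose or a month of cold storage matters. Here there are no membranes, so the ordinary retardation analysis applies.

Each lane contains the same total mRNA, T, divided into a free amount, F, and a bound amount, T − F. Free mRNA migrates to its usual position, while complexed mRNA is held back. Within the stain's linear range, the background-subtracted intensity of the free band is I = kF, where k is a constant.

The lane without peptide has F = T, so its intensity is I₀ = kT. Dividing cancels k and gives F ÷ T = I ÷ I₀. The bound fraction is therefore 1 − I ÷ I₀.

Charge ratio 5 takes 3 nmol of peptide per microgram of mRNA, so a 2 μg portion at ratio R takes 1.2 × R nmol. She should mix the series, run it after 30 minutes and report the lowest ratio at which I falls to background.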